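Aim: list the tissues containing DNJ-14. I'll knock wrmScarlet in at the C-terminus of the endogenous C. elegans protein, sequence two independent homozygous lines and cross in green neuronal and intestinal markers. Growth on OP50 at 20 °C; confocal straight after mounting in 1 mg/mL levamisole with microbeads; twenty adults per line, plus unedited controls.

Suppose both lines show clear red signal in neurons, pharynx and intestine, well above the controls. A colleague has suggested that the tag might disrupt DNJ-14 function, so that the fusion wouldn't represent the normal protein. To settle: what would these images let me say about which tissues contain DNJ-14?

Let's start with what makes a cell red. We have put wrmScarlet into the endogenous gene, so it is made under the native regulatory sequences, as part of the same polypeptide as DNJ-14. Red signal therefore points to cells making the protein.

Could the tag impair function? It could, since this is a small, membrane-anchored co-chaperone carrying a bulky partner, although the C-terminus lies away from the J domain and cysteine string. But what would it take to spoil our list? The defect would have to switch the gene on in whole tissues that normally lack it, or deliver substantial protein to them. Altered activity, turnover or position within a cell is much more plausible, and would leave the tissue assignment intact. Both lines would share any tag effect, so our confidence here comes from that reasoning.

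We should also consider autofluorescence, especially from gut granules. Our unedited worms have those too, and the signal is well above theirs, so it cannot explain the result. The green markers then help us separate neurons and intestine from their neighbours, while the pharynx is recognisable by shape.

So we can say that DNJ-14, detected as an endogenously tagged fusion, is present in neurons, pharynx and intestine of adults grown under these conditions. Other tissues might hold amounts below detection. Our colleague's concern would matter for claims about function or precise subcellular location, but we don't need a functional assay to report these three tissues.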